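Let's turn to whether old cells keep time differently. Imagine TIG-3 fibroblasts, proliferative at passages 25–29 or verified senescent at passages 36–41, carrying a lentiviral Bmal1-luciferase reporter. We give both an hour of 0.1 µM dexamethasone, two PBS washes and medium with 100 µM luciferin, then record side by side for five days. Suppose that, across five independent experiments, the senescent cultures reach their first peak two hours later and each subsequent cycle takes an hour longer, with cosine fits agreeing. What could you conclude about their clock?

Dexamethasone acts through the glucocorticoid receptor to induce Per1 and bring the cells' clocks to a common phase. Once we wash it away, the clocks run freely, and the spacing of the luminescence peaks reports the period of their own feedback loop.

Could senescent cells simply respond differently to the drug? A different response could shift the starting phase or alter how tightly the cells are synchronized, but a one-off shift would displace every later peak by the same amount. Here the gap grows from two hours to roughly three, four and five. For the drug to produce that, a one-hour exposure followed by two washes would have to keep altering the clock's speed for days, and do so unequally in the two cultures. That is unlikely, and the steady extra hour in each cycle does not look like a fading aftereffect. With five independent experiments and agreement from cosine fits, we have good grounds to trust it.

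We can conclude that senescent TIG-3 cells have a working circadian clock with a free-running period about an hour longer than that of proliferative cells. They also reach their first peak two hours later after dexamethasone, a delay that includes both their starting phase and the slower running up to that point. These old cells do keep time differently, falling about another hour behind each day.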